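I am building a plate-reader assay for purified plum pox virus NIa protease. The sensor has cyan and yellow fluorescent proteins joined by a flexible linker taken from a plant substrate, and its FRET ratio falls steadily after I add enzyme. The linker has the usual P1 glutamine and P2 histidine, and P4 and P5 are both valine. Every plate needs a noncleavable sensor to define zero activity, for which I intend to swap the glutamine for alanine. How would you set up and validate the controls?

The valine at P5 is what matters for your blank. Once P1 is alanine, the linker offers a second register one residue upstream, with that valine at P4, histidine at P1 and alanine at P1′. NIa occasionally accepts an unusual P1, so your control could be cut, and subtracting its signal would understate activity.

First, write out the mutant linker from P8 to P3′ and move the cut one and two residues in each direction. Flag any register pairing a P4 valine with alanine, serine, glycine or threonine at P1′. Since your upstream register qualifies, build a sensor with alanine at both P2 and P1, and scan it again for newly created sites.

Next, incubate the original, single and double sensors with active and inactive enzyme. Run the endpoints on a gel and detect both fluorescent proteins, because a small FRET change can pass for drift. Choose a blank that yields no fragments.

The shifted cut is inferred from one protein, and the double substitution has only been shown to resist the turnip mosaic enzyme, so your gel must decide.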